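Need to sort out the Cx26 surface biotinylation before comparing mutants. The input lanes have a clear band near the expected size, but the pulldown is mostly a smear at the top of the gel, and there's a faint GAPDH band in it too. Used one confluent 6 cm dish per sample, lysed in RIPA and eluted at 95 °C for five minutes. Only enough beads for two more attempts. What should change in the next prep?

Stop boiling the beads, because connexins aggregate when heated. If you used sulfo-NHS-SS-biotin, elute in SDS sample buffer with 100 mM fresh DTT for 30 minutes at 37 °C. Noncleavable biotin won't release that way, so switch reagents if necessary.

Faint GAPDH suggests carryover or labeling of damaged cells. Label on ice, quench with 100 mM glycine, clear the lysate at 16,000 g for 15 minutes, and add a 500 mM NaCl bead wash.

Before spending beads, compare spare lysate heated at 37 and 95 °C. Then run wild type alongside a no-biotin control, which reveals nonspecific sticking, and save the last attempt for the mutants. Keep the unbound fraction and the eluted beads. If the band is weak, blot the former, re-elute the latter, and pool two dishes next time.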